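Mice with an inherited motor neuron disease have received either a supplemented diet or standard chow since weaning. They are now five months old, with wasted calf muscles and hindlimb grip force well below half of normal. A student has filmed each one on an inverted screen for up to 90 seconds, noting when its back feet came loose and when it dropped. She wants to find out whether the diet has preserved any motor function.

The standard analysis treats loose hindpaws as failing grip and longer hangs as better performance. Its flaw appears in uncoordinated mice that remain strong: they cling and pause while healthy climbers let their hindlimbs swing, so the ranking can reverse. Whether that can happen here follows from the forces involved.

Define reserve as available holding force minus body weight. A mouse stays up while its reserve is positive. If fatigue drains that reserve at a roughly steady rate, then hang time is approximately initial reserve divided by rate of loss.

With ample reserve, hang times crowd against the cutoff and letting go can be part of climbing. These animals have wasted calves and much reduced grip force. Their reserve is small, their hindpaws give way through weakness, and hang time should reflect the strength that remains.

The student should therefore use the standard analysis. With diet labels concealed, she should score early hindpaw loss as impairment and take latency to fall as the main outcome. She can compare diets with a log-rank test, censoring any mouse still hanging at 90 seconds.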